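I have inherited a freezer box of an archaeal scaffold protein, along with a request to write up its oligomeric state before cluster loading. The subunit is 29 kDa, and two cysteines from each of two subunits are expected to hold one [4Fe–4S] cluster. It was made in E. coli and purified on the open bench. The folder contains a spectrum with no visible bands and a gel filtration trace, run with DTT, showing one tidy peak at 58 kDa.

I am tempted to write "apo dimer", but what have I actually excluded? The spectrum rules out cluster, and DTT deals with disulfides. Neither excludes a colorless metal such as zinc sitting among those four cysteines. That could pair up every subunit and give just as tidy a peak.

So my first and most important job is to pull out any metal. I will leave an aliquot overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. I cannot count on a quick EDTA wash to do the same. Then I will run it and an untreated aliquot at equal concentrations on one calibrated column, in degassed, reducing buffer. Movement to about 29 kDa would point to a metal bridge.

To locate that bridge, I need the bridging cysteines changed to alanine, with folding confirmed by circular dichroism. That mutant should be monomeric whether chelated or not. If there is another cluster site, I will delete it separately to see whether the bridging site is enough.

Next I will remove the chelator and reconstitute the monomer anaerobically overnight with 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide. After desalting, I will look for a colored dimer beside some colorless, unconverted monomer. The mutant should not dimerize.

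I must assay iron and acid-labile sulfide straight away, since the cluster may decay within hours even in the glovebox. If only dimers carry it, clusters per dimer equal bulk iron per two subunits divided by 4f, with f the fraction of protein in dimers. Clusters at any other site come off that total.

If everything agrees, I will write "monomer that dimerizes on cluster binding". A dimer that outlasts both mutation and verified stripping probably has a true interface. The precedent is only one protein in vitro, with its metal unidentified, so I will request elemental analysis before and after chelation.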